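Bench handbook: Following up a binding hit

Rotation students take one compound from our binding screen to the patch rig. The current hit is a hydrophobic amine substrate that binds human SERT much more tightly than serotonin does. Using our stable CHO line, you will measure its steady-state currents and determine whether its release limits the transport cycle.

1. Begin in MES bath at pH 5.5, with potassium gluconate internal at pH 7.2. At physiological pH, uncharged amine loads the cell and suppresses current from inside.

2. Verify that serotonin's Km stays near 1 µM, to establish acid tolerance.

3. Deliver 5-second pulses at −60 mV, scale to the same cell's 10 µM serotonin response, and fit I = Imax·C/(Km + C). This sets your next dose.

4. Step from five to ten times Km straight into 100 µM cocaine, pH 5.5, within 100 ms. Buffer alone lets escaping amine rebind, even in acid, and this can account for all of its apparent slowness.

5. Compare single-exponential decays with serotonin handled identically. Matching rates near 3 s⁻¹ reflect the transporter's return and resolve neither off-rate. Only slower decay in cocaine supports slow release or a slow conformational step.

6. Raise the dose tenfold, since added slowing suggests leftover permeation.

Other groups report mixed outcomes, so record buffer washouts alongside to see what cocaine changes in our cells.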